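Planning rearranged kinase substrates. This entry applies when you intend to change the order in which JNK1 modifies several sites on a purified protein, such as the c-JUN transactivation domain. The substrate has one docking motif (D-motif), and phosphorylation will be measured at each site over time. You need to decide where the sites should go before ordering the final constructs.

1. Keep every site downstream (C-terminal) of the D-motif. In c-JUN, upstream sites are strongly suppressed.
2. Make a version in which the fast and slow segments trade places, each acceptor taking its flanks along. Simply bringing a slow site nearer the motif may achieve nothing. In purified human c-JUN 1–151 at 20 °C, local sequence outweighs distance, and S63 and S73 lead T91 and T93 even from farther away.
3. Run JNK1 time courses on the original and the swap under identical conditions, using NMR or validated phosphosite antibodies. Labs disagree about sequence versus position, and the c-JUN behavior isn't established for other substrates, so you need your own comparison.
4. Rank the sites by time to half phosphorylation. An endpoint can hide the order because slow sites catch up.
5. Choose the design from that ranking. If the fast segment still leads in its new place, move whole segments. If the same position leads whichever segment occupies it, tune the spacing. If the result lies between these, vary both.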